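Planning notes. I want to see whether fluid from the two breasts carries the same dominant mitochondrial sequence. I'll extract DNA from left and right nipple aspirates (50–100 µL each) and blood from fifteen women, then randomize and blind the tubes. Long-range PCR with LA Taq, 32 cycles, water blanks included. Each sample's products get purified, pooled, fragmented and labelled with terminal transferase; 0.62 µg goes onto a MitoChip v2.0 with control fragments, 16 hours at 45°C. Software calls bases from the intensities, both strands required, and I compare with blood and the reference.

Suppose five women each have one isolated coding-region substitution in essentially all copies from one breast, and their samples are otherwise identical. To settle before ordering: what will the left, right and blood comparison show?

The comparison depends on whether hybridization can distinguish one real substitution from miscalls across roughly 16,500 positions. Even one wrong call per 10,000 bases would give one or two spurious differences per sample, rivalling the true signal. However, a substitution in essentially all copies is the easiest case for this array, because the strongest signal moves to the alternative probe on both strands. Ambiguous positions usually become no-calls, and sequence-dependent errors tend to recur in all three samples from a woman. False differences confined to one breast should therefore be rare.

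A real change could also fall at an uncalled position. With roughly a few percent of positions uncalled, an occasional miss is possible, but losing most of the five is unlikely. The array struggles mainly with minor variants, insertions, deletions, clustered changes and the control region's C-rich tracts, none of which applies here.

The expected result is that all five women, or nearly all, will show one substitution in the affected breast, while the other breast matches blood. Women without such a change should match across all three samples. Inherited differences from the reference will appear in all three. The order can go ahead, with no-calls treated as missing data and discordant positions confirmed by Sanger sequencing.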